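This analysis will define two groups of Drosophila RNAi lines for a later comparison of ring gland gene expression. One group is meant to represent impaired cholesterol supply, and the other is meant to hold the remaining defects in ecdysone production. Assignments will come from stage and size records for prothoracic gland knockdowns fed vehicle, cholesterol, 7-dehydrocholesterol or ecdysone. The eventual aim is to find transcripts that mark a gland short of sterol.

Reaching the second instar will not determine group membership. Either sterol brings most larvae with broad pathway weakening to a small version of that stage, so using it could mix synthesis defects into the supply group and distort the expression signature.

For each line, we will compare the third-instar gain over vehicle from each precursor with the gain from ecdysone, allowing for replicate variation, and follow cholesterol-fed animals onward. Extra small second instars will be logged as partial compensation. Only lines that develop normally on cholesterol will enter the presumed supply group.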